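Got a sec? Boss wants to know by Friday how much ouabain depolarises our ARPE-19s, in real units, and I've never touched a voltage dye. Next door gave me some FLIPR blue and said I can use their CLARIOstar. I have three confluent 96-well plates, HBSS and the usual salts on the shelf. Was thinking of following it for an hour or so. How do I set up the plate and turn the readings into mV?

Calibrate on the same plate with gramicidin, so borrow some today, along with NMDG or choline chloride. It makes the membrane equally permeable, roughly, to sodium and potassium, letting you set the voltage.

Use plate one as a pilot. Black walls with clear bottoms are best. Load 100 µL of dye in HBSS with 20 mM HEPES for 30 minutes at 37°C, and don't wash. Bottom read at about 530 nm excitation and 565 nm emission, setting the gain with headroom on a depolarised well.

Run four to six wells each of vehicle, 0.1, 1 and 10 µM ouabain, plus cell-free blanks. Record ten minutes of baseline, add 25 µL of warm 5x drug in dye, and read every minute for an hour.

Load the standards in buffers with sodium plus potassium totalling 10, 20, 40, 80 and 150 mM, balanced with NMDG or choline, then add 5 µM gramicidin. Voltage is approximately 61 × log10(total/150) mV. Plot the log of blank-subtracted plateau fluorescence against voltage, interpolate your wells, and subtract vehicle at each time. Expect a small early shift, then a slow climb. Repeat on the other two plates and report estimated mV.

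Without gramicidin, replace NaCl with KCl from 5 to 140 mM, keeping dye constant. Fit ln(F/F0) against ln(K) above 10 mM with an intercept, where F0 is baseline. The change in mV at 37°C is 26.7 × ln(F/F0)/slope, provided potassium dominates the potential, which ARPE-19s may not manage. Expect a slope around 0.6 to 0.7, though a warm plate reader may differ. Well below 0.6, you could be overestimating twofold or more, so report the equivalent potassium concentration and call the mV an upper limit until checked by electrode.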